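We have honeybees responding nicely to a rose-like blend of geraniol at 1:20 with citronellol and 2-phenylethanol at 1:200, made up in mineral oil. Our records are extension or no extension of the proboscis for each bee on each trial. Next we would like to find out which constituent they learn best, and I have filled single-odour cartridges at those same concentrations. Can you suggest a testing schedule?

A yes/no response has a ceiling, so strong odours can make weak and strong memories look alike. Your cartridges could therefore hide unequal learning.

Prepare every constituent at 1:2000, 1:200 and 1:20, expecting most from 1:2000, tenfold below your weakest training level. Verify that separate bees can learn and discriminate each there. This margin rests on limited evidence with hexane, and oil releases odours differently, so pilot it. Dilute more if everything matches the blend, and less if all responses disappear.

Give at least 30 bees per blend three rewarded trials ten minutes apart, plus one next morning. Test unrewarded in ascending concentration, randomising odours within levels and interposing blend trials with 0.5–1 second of feeding. Exclude and report bees that abandon the blend. Use separate groups per dilution if the added training matters. Repeat with each constituent dominant and with equal ratios.

Follow Cochran's Q with McNemar comparisons against the blend at 0.05/9. Report proportions, because nonsignificance does not establish equality, and confine the ranking to this blend.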